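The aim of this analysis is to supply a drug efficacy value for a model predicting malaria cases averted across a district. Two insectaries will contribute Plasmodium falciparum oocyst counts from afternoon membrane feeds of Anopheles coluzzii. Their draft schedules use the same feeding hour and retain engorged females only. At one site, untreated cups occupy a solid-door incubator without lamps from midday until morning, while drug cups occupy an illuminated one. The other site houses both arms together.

The usual approach would pool all feeds, trusting synchronised meals and engorgement to make the arms comparable. However, mosquitoes held in darkness around the meal develop more frequent and heavier infections even when they drink similar volumes. The first site's dark controls could therefore inflate efficacy, and with it the predicted cases averted.

Both sites will instead adopt one schedule for all cups: three hours of darkness before feeding, foil throughout feeding, and about 18 hours in opaque containers, followed by the normal 12:12 cycle. Each incubator will hold both arms, with temperature and humidity checked inside the containers.

Only feeds with matched lighting will inform the district model. Where treatment coincides with lighting, the two effects are inseparable, and no borrowed correction will be applied, since the evidence rests on a single colony and strain.

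We will fit binomial prevalence and negative binomial count models, with treatment and site fixed and feed and cup random. The modellers will receive 100 × (1 − treated/control) for both outcomes, with confidence intervals and control infection levels.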